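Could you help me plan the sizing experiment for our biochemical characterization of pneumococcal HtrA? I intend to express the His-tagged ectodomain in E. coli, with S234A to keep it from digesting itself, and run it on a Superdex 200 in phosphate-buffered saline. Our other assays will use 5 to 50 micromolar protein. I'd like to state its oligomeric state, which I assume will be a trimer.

Make the wild type too, and base your statement on it. This ectodomain elutes as a monomer, while S234A gives a hexamer peak as well as a monomer peak without added substrate. Your present plan would show you the mutant's behavior with nothing to reveal the mismatch. Trimers are the right first guess for Gram-negative and human HtrAs, but don't carry that guess over here.

1. Purify both proteins with the same tag and protocol. The wild type's low activity in vitro means it needs no inactivation.
2. Verify that the wild type is intact on a gel and that it cleaves beta-casein.
3. Calibrate your column in phosphate-buffered saline.
4. Inject equal volumes of each protein at 5, 15 and 50 micromolar, counted as subunits, and overlay the traces.
5. Collect and reinject each peak to learn whether the species interconvert.
6. Settle any ambiguous mass by light scattering or ultracentrifugation, because shape also affects elution.
7. If only the mutant has an early peak and you want to investigate, look for bound peptides by mass spectrometry. Then strip and refold it, and size it before and after adding substrate back. This may or may not restore wild-type behavior, so keep the wild type as your reference.

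Why would changing one serine produce a hexamer? The cause isn't known. The mutation does shift NMR signals across the protease domain and into the PDZ domain, so its effects reach well beyond the active site. Altered coupling between those domains could prime assembly, or the inactive enzyme could be gathering around E. coli peptides.

Let the mutant stand in only under conditions where the two profiles match. Wherever they differ, report the wild type's state as the resting state of the soluble ectodomain, without extending the claim to membrane-anchored HtrA in cells.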